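Dear student,

To find where a molecule binds a membrane complex, biochemists label the site, partly digest the protein and spin it through a gradient. A strongly labelled piece can get left behind, perhaps detached by detergent, so the main peak overcredits the remaining regions. Any purification can misrepresent its input by losing one distinctive part.

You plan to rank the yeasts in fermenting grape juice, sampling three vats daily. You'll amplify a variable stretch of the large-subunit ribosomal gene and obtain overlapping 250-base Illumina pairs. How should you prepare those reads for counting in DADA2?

Read processing is a purification too, and it favours whichever organisms sequence cleanly. Your merged pairs will be the peak, and a yeast with bad read tails would be the abandoned piece. You could attribute the fermentation to its runner-up.

With ITS2, some fungi, including the yeast Meyerozyma, lose quality partway through their reads. Standard filtering and merging can erase a leading genus, whereas trimming reads individually first recovers it. Your marker may or may not be affected.

Remove primers, apply Trimmomatic's SLIDINGWINDOW:5:20 to the pairs, and only then filter, with truncLen=0. Process an untrimmed copy alongside. If particular yeasts gain reads with trimming, prefer that version, after confirming that your longest amplicons keep their 12 bases of overlap.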